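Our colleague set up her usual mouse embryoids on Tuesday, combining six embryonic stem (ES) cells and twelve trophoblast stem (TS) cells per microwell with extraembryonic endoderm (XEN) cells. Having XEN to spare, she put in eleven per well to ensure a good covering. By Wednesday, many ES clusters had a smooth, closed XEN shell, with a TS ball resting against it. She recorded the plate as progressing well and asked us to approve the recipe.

The recipe should wait, because those shells separate ES from TS. XEN sticks to ES more firmly than TS does, and eleven cells can occupy the whole surface. The same cells at a lower number leave space for TS, then spread over both. Sorting mostly finishes within a day, so further culture probably won't help. She should reseed with four or five XEN, keeping everything else constant. Since this effect is not seen consistently across labs, she should run eleven alongside and compare direct ES–TS contact and shared coverage on day 3.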